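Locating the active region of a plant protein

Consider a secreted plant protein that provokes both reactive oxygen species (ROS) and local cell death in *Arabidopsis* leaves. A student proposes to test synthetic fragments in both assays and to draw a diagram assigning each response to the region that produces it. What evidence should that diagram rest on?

Retest any ROS-active, nonlethal fragment before assigning death to a larger region. Apply 1, 10 and 50 µM beside whole protein and a solvent-matched inactive peptide. If the fragment still fails, infiltrate its exact His-tagged maltose-binding protein fusion at 1 µM beside identically purified carrier. Such fusions reveal visible killing that free SGP1 elicitor peptides miss in *Nicotiana benthamiana*, though this is unproven for other proteins and plants. Where only the fusion kills, draw the death map from fusions and the ROS map from peptides, and label each accordingly.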